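**Measurements with a second input**

A brain imager would naturally assume that regressing diffusion MRI signal on fibre spread, measured in stained sections, isolates the effect of spread. However, regions with fanned-out fibres tend to have less myelin. The slope carries that density effect too, and can confidently be assigned to the wrong tissue change.

A molecular biologist ranks gene-silencing hairpins by how much they dim a fluorescent reporter carrying their target. Sites far from the fluorescent gene tend to leave more light, possibly because translation continues after distant cutting. Good hairpins aimed there look weak.

The mechanisms differ, but each number responds to something besides its intended subject, and cases rich in that extra ingredient are misjudged.

**Worked case**

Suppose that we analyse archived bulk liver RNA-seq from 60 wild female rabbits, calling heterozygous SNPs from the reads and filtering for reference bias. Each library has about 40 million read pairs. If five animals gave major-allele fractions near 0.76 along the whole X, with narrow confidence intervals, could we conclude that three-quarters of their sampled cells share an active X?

The allelic ratio also has two possible inputs. X-inactivation is the intended one, like fibre spread or hairpin potency. Imbalance across the whole sample is the extra one, like myelin density or target distance, and it would exaggerate skew in those five rabbits. It occurs in a minority of public samples from several mammals, for unsettled reasons, so rabbits merit checking.

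Neither precision nor agreement along the X can establish skew, and reference-bias filtering leaves the problem in place. For all 60 samples, repeat the same variant calling, filtering and fitting on the two autosomes closest to the X in length. Their folded estimates, which express the major-allele fraction, should typically lie between 0.50 and 0.60. Confirm that baseline, then exclude any sample with either autosome at 0.60 or above. Only for rabbits that pass should 0.76 be read as roughly three-quarters of cells.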